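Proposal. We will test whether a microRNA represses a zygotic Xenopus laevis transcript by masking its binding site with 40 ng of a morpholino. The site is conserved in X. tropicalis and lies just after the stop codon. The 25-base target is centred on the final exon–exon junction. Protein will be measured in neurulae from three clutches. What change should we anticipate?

Review. The mask is designed for the completed message, but half of it can attach at either side of a join that has yet to be made. Binding at such places may prevent completion. Relief from the microRNA should raise the protein, whereas failure to remove the last intron could lower it. You might see no change, or a fall, and wrongly reject real repression.

Junction-spanning morpholinos can cause intron retention with roughly 12 bases paired, probably by obstructing splicing, though the frequency is unknown. Targets inside internal exons can instead cause skipping. Please add RT-PCR across the last three exons at 40 ng, seeking longer and shorter products, with an intronic primer if needed. Include DNase treatment, reactions without reverse transcriptase and control-injected siblings. Sequence new bands, and quantify correctly spliced RNA against a reference transcript before interpreting the protein level.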